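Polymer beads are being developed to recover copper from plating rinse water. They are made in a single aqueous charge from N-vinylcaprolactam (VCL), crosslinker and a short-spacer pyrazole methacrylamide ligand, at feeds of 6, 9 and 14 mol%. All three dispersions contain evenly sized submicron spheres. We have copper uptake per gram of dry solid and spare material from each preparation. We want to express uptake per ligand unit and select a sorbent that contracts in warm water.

Measure the ligand content of each solid by quantitative proton NMR, and use that value as the denominator. Dividing by the feed content could greatly overstate uptake per ligand. This ligand polymerizes faster than VCL and holds hydrophobic groups near the backbone, so it can leave VCL out of the beads. Lower feeds may give roughly double the intended ligand fraction. The highest may give almost pure ligand polymer, which forms even spheres but does not contract.

1. Dialyze and thoroughly dry copper-free beads. Weigh m grams into deuterated chloroform and add a known amount of benzyl benzoate.
2. Acquire a fully relaxed spectrum. Select a pyrazole resonance above 6 ppm that is clear of standard and solvent peaks.
3. Divide each integral I by its proton count H to obtain ligand moles from n = n_standard × (I/H)/(I_standard/H_standard).
4. Using ligand molar mass M, estimate VCL moles as v = (m − nM)/139.2, which ignores crosslinker. The ligand fraction is n/(n + v).
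5. Divide moles of copper bound per gram by n/m.
6. Size the beads at 20 and 50 °C. No change, together with no poly(VCL) resonances, indicates that VCL was excluded. Growth with a broadening distribution suggests clumping, which could conceal contraction.
7. For promising sorbents, verify that warming changes turbidity and weakens poly(VCL) resonances in heavy water, and that cooling reverses both.

If none qualifies, move to a long-spacer methacrylate ligand. To keep the present ligand, reduce its feed or let VCL and crosslinker react for about three minutes before adding it. Late addition only reduces the excess, so tune the interval against fresh composition measurements and inspect the bead shape again.

This behavior is known for only a few pyrazole monomers. Repeat the assay for any replacement ligand instead of assuming a fixed safe loading.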